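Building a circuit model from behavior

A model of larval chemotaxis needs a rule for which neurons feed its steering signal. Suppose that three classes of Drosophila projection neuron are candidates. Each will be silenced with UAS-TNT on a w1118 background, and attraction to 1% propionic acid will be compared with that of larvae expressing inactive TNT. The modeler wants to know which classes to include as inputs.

Each input amounts to a claim that silencing caused a loss of attraction, and the proposed comparison cannot establish that. In this system, genetic controls can themselves be less attracted, even after backcrossing and at a dose to which w1118 responds maximally. One possibility is that the active TNT strain impairs attraction without any driver, in which case all three classes could appear to matter. Residual background and batch variation are also possible. The procedure is the same whatever the cause.

For each class, prepare four genotypes on one background: driver with active TNT, driver with inactive TNT, and each TNT line without a driver. Allow about 20 plates per genotype, each holding 50 foraging third instars. Test for five minutes at 90–100 hours after egg laying, or for ten minutes with early third instars. Score each plate as (O − S)/(O + S), where O and S are the counts in the odor and solvent zones.

Begin by running the controls alongside w1118, and retain 1% if they match it. If any responds weakly, try higher concentrations and select the lowest that clearly attracts every control. A move to 5% allows silencing effects to be detected, although it is not established as the optimum.

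With the dose fixed, run all four genotypes together and apply ANOVA with post-hoc tests. The decisive requirement is that silenced larvae be less attracted than both the driverless active line and the driver with inactive TNT. Confirm that another driver carrying active TNT leaves attraction intact, and seek support from a second tool, such as a receptor mutant, where feasible.

Different doses may engage different pathways: larvae without the odorant receptor coreceptor retain some attraction at 1% but ignore 5%. State the model for the tested concentration only, and enter as supported inputs just those classes that pass both comparisons.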